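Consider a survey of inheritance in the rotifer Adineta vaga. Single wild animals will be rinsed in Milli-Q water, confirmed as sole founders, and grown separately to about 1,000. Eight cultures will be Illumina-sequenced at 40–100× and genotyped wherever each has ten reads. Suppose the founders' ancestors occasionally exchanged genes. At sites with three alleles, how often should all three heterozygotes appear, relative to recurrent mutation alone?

The straightforward expectation is that all three heterozygotes will appear more often than recurrent mutation can explain. Call the alleles A, C and G. Two mutations are enough to create them, but a strictly clonal lineage cannot assemble A/C, A/G and C/G from those two events alone. The same allele must arise again, or a mutation must be reversed. Gene conversion does not supply the missing combination, since it only makes an individual homozygous for an allele it already carries. Genetic exchange supplies it readily, by bringing together alleles that arose in different lineages.

The reading could be undone if the cultures did not represent single animals. A mixture of two clones can look like one heterozygote, producing combinations that no rotifer ever carried. Here, however, each founder is rinsed, confirmed to be alone and grown separately. Any trace of foreign rotifer DNA that survives the rinse cannot multiply, and is swamped by about 1,000 descendants, leaving it far below the roughly half of reads expected for a true allele.

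Changes during culture are similarly small. Reaching 1,000 animals takes only about ten doublings, and a new mutation would have to arise very early, at an already variable site, to create a false trio. Ten reads is only the minimum, and at the usual 40–100× depth, sequencing errors will seldom resemble a second allele. Eight founders will miss some genotypes present in the wild, but that limit applies to the mutation-only expectation as well.

The straightforward expectation holds. Sites showing all three heterozygotes may remain a minority of three-allele sites, but they should be clearly in excess of the number predicted from recurrent mutation, with the size of the excess depending on how often the ancestors exchanged genes.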